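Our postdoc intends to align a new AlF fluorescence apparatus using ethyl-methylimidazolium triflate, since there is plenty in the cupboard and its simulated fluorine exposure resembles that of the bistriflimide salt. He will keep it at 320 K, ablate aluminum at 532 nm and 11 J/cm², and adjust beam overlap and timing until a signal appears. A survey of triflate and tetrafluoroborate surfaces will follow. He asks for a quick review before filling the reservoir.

The most useful change is to fill the reservoir with the bistriflimide salt. Similar simulated exposure does not mean similar AlF production, and triflate yields 10–15 times less even at high fluence. At 11 J/cm², he could spend days adjusting a working instrument without getting a usable trace. A fresh bottle would not help, because this triflate is weak regardless of its source.

He should proceed in this order.

1. Find the first signal with ethyl-methylimidazolium bistriflimide at about 42 J/cm², which gives around three times the signal available at 11 J/cm². Any loss of surface sensitivity is irrelevant during alignment. The tetrafluoroborate is a good substitute, being about equally bright despite much lower simulated exposure.

2. Optimize probe wavelength, overlap, delay and collection optics. Confirm that the signal vanishes off resonance, then save a reference trace.

3. Before the survey, alternate each sample with the bistriflimide of its own cation at the intended fluence, staying near 42 J/cm² for triflate. Compare the ratio of background-subtracted, integrated signals with the ratio of simulated exposures. Look into purity if an unforeseen discrepancy appears.

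4. Keep the simulation as a planning guide only for pairs where the ratios roughly agree. Elsewhere, budget from the measurement. If background noise dominates, a tenfold weaker signal takes about a hundredfold more shots for the same signal-to-noise ratio.

5. Before the survey makes claims about surfaces, compare octyl-to-ethyl yield ratios at both fluences, where measurable, with simulated outer-surface exposure and bulk fluorine density. Bistriflimide and tetrafluoroborate generally come out nearer bulk, and triflate matches neither. Movement toward the surface value at low fluence is suggestive without being proof, so a depth claim needs an independent technique.

He should align on bistriflimide at high fluence and leave the triflate in the cupboard until the reference trace is reproducible.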